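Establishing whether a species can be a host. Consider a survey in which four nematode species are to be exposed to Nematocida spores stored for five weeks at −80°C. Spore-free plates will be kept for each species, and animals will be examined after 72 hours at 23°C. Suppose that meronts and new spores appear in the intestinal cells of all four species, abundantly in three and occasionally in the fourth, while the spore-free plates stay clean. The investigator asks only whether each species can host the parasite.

An observed infection proves that a species can be infected, whereas an absence of infection describes only the spores and conditions tested. This asymmetry determines when the history of an inoculum matters.

It matters when a species appears uninfected. Nematocida ausubeli stored for a month at −80°C can fail in the barely susceptible Oscheius tipulae even while infecting essentially every Caenorhabditis elegans. A negative from frozen stock therefore calls for a repeat with fresh spores, using the least susceptible known host as a control.

In the present example, every species is positive, so there is no negative to misread. Meronts and new spores within cells show that the parasite has developed, and the clean spore-free plates indicate that it came from the inoculum. The fourth species qualifies despite its few infections, because the question concerns the ability to act as a host and requires no ranking.

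The investigator should record the storage history and the infected and total counts, and report all four species as hosts without repeating the survey.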